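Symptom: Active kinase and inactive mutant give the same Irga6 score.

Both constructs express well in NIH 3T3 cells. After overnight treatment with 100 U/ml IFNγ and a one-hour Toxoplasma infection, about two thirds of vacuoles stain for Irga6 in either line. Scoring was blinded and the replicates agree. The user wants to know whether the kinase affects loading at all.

The telling detail is 100 U/ml, potentially hundreds of times the loading threshold. Such strong induction can hide an inhibitor, and two thirds positive may already be the plateau. Yes-or-no scoring also overlooks thinning coats.

Remedy: Run an IFNγ series down to 0.1 U/ml, with an untreated control. Retest both lines at several doses, starting where control loading first becomes dependable. Outline vacuoles without viewing Irga6, then quantify its background-corrected brightness using identical, nonsaturating settings. Dimmer vacuoles with active kinase at low doses reveal inhibition. Equal brightness across the rising range supports a true negative.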